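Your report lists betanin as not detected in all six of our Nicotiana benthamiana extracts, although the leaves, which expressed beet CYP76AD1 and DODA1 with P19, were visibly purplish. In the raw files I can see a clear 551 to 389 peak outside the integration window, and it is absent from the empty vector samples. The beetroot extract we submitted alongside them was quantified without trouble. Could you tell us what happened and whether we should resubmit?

Your leaves probably made gomphrenin I, an isomer of betanin, which went unreported because it fell outside the integration window. Please don't resubmit yet. The transition fits a betanidin hexoside, and the colour and clean controls support that. There are three possible explanations:

- Gomphrenin I, the 6-O-glucoside, is likeliest because you relied on the plant's own glucosyltransferases. These are probably flavonoid enzymes that favour position 6 of betanidin, whereas betanin is the 5-O-glucoside. If you want betanin, co-express cDOPA5GT or a betanidin 5-O-glucosyltransferase.
- The leaf matrix or extraction solvent may have shifted betanin's retention. Suspect this if the peak is early and your extracts contained more methanol than the beetroot. Diluting fivefold in water should move it back.
- It may be isobetanin, which elutes just after betanin and should also appear in your beetroot trace, although it rarely occurs alone.

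All three compounds give 551 to 389 and absorb near 538 nm, so the identity needs checking by retention time. Your beetroot locates betanin and isobetanin, but we also need a gomphrenin I standard, which can be isolated from Gomphrena globosa flowers. After confirming that these resolve, we can run diluted leaf extract alone and spiked with each reference separately, all in the same solvent. The right one should enlarge your peak without splitting it. We can then reintegrate all six samples and amend the report. Without a match, we can report it as a betanidin hexoside in betanin equivalents.

Please tell us which solvents you used, and keep spare tissue dark at minus 80 °C. We would only need more if the extracts have faded or run out.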